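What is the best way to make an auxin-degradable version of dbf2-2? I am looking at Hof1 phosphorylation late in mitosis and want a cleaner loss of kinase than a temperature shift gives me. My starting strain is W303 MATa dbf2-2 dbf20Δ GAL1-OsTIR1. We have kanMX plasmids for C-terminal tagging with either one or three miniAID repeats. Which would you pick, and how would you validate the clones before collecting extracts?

Pick three repeats, but change the recipient first. In your strain, both tags are lethal even without galactose or auxin. The mutant kinase has no Dbf20 to back it up and cannot tolerate the extra impairment, so any colonies are likely to be mistargeted or suppressed.

What makes the construction work is CDC14-TAB6-1. Dbf2 promotes Cdc14 release from the nucleolus, and this dominant allele loosens the anchoring enough to keep tagged cells growing. Induced degradation still stops their proliferation.

1. Bring CDC14-TAB6-1 into your strain by crossing or integration, and sequence to confirm it.
2. Transform that strain with the 3×miniAID-kanMX cassette and select on YPD with G418 at 25°C. Check the junctions and make sure recombination kept the dbf2-2 mutations. If you ever use an untested allele, tag a diploid heterozygous for the bypass and dissect it to learn whether tagged spores depend on it.
3. Spot the clones beside their untagged parent at 30°C on YPD and on 2% raffinose plus 1% galactose, with and without 0.1–0.25 mM indoleacetic acid. Good clones fail only when galactose and auxin are both present.
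4. Freeze independent isolates as MATa dbf2-2-3×miniAID::kanMX dbf20Δ CDC14-TAB6-1 GAL1-OsTIR1. Record the background markers and whether wild-type CDC14 remains.
5. Run a western blot time course at your working temperature to choose the harvest time. An empty spot does not prove that the protein is gone.

Deregulated Cdc14 could itself shift your Hof1 bands, so include the bypass in all controls and match temperature, sugar, auxin and cell-cycle stage. Follow budding, DNA content and lysis, since depleted cells can split their septin rings and rebud at 30°C. Even untagged cells with the bypass exit mitosis at up to 35.5°C. If you want to combine heat with degradation, pilot that separately.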